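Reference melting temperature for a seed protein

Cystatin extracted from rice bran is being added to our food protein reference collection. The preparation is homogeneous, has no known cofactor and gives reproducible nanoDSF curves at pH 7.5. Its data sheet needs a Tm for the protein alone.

1. Keep an untreated aliquot for comparison. Metal from bran or equipment can cling even to pure nonmetalloproteins and reproducibly raise Tm.
2. Strip another aliquot, its buffer and any ligand separately with buffer-equilibrated Chelex, about 50 mg per mL for an hour, since each can carry metal.
3. Remove the resin, match pH and concentration, and melt both aliquots in triplicate to establish scatter.
4. Verify any clear decrease with 1 mM EDTA and, separately, metal add-back, because damage also lowers Tm.
5. Enter the treated value and its treatment on the sheet.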